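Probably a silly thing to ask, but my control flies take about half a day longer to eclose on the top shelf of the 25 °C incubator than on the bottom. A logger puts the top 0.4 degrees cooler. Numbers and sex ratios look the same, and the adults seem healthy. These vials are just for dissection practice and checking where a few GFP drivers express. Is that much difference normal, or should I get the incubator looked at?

That's normal, and the incubator doesn't need looking at. Shelves commonly differ by a few tenths of a degree. Flies take about ten days to develop at 25 °C and roughly a day longer per degree cooler, so 0.4 degrees accounts for most or all of your half day. Small differences in crowding or food easily cover the rest.

It won't matter for dissection practice or checking where drivers express, so carry on using both shelves. If you want adults of a similar age, clear the vials and count from eclosion. Should you later run something where developmental timing matters, keep controls and experimental vials together on one shelf.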